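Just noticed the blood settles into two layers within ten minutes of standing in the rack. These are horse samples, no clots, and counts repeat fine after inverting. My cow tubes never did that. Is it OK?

Yes, that is normal for horse blood. Equine red cells readily stack together like coins, forming rouleaux that sink quickly, so you can see a plasma layer within minutes. Cattle red cells hardly form rouleaux at all, which is why your cow tubes stayed looking mixed. With no clots and repeatable counts after inversion, your samples are fine.

The only practical catch is that an aliquot from a standing tube won't be representative. The bottom gives a falsely high red cell count and PCV, while the top is short of red cells and relatively rich in platelets and white cells. Invert gently eight to ten times immediately before every count, smear or haematocrit tube, and avoid shaking, which can cause haemolysis. For a batch, mix each tube as you reach it or keep them on a slow rocker during the run. Let refrigerated tubes warm to room temperature and give them a few minutes of mixing first. Blood also settles in syringes and pipetting reservoirs, so dispense it promptly.

You will probably see the same stacks of red cells on your smears, and in a horse those are expected too.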